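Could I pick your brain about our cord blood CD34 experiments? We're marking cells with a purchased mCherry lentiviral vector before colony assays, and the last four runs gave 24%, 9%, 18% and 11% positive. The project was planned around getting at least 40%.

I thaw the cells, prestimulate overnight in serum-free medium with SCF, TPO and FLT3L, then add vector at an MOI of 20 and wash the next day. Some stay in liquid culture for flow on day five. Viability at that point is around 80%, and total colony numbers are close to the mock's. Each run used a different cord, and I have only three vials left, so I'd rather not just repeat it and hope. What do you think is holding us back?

I suspect vector entry is limiting, since you don't mention an enhancer and briefly stimulated CD34 cells have little of the receptor VSV-G uses. Cord differences could explain the scatter, while your viability and colony counts argue against toxicity.

I'd add LentiBOOST at 0.5 to 1 mg/mL, with 10 µM PGE2 given two hours before vector. Concentration also matters: MOI 20 in a dilute well is a low dose. Aim for one million cells per mL, with each cytokine at 100 ng/mL and a full 24 hours of prestimulation. MOIs of 50 to 100 are common.

Before thawing anything, retitre the vector on 293T cells, especially if it has been refrozen, and check the promoter. CMV is weak in CD34 cells, so if that's what you have, switch to EF1α, MND or SFFV. Vector copy number on leftover cells would help, as plentiful copies with little mCherry indicate an expression or detection problem. Use a 561 nm laser for flow.

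Then split one vial into 96-well cultures comparing MOI 20 and 100, each with and without enhancers, plus a mock. If cells allow, add an MOI 20 well without enhancers, thickened to about 3 centipoise with plain methylcellulose (not colony medium) for the 24 hours with vector. This may help entry by prolonging receptor contact, though it isn't well established in CD34 cells. Plate colonies from each, since enhancers could affect output, and save two vials for the winner. If you still fall short, sort mCherry-positive CD34 cells at 72 hours before plating, or score only fluorescent colonies.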